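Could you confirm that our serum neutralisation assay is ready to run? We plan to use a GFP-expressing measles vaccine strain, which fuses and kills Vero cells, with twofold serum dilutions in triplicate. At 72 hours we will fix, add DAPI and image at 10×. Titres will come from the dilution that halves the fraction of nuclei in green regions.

It needs one check first. Your readout asks cells to keep showing a protein while they are being destroyed. Badly injured cells often stop making or retaining such proteins, and then get misclassified. In cultured inner ear tissue, for instance, high doses of cisplatin almost abolish the usual hair cell marker, although the cells can still be found by their bundles and nuclei.

In your assay, the cells at risk are the oldest syncytia, probably commonest in the no-serum wells. If they go dark, your reference value falls, more serum is needed to halve it, and titres come out too low. I can't say whether that happens with your strain by 72 hours.

It does happen with mouse hepatitis virus, where dying syncytia lose GFP yet stay attached and are scored as uninfected. So run a pilot plate, sampling at 48, 60 and 72 hours, and locate syncytia purely as clusters of DAPI-stained nuclei. Tune the cutoffs against hand-marked examples and equally dense uninfected wells, then see what share lack GFP. Fix at or just before the green peak, and report syncytia with GFP area and cell number.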